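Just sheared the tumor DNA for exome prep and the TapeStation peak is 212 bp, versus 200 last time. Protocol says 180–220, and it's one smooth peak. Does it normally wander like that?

Yes, that's normal. A 12 bp shift is about 6%, which is within the ordinary variation of shearing and TapeStation sizing. With one smooth peak inside the protocol's range, go ahead with library prep and keep the same shearing settings next time.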